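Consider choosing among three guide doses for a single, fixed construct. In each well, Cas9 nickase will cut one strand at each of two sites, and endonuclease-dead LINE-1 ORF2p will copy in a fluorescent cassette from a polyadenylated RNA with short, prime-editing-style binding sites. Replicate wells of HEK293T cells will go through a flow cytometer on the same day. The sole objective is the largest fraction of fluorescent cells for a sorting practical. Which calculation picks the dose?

Begin with what produces a positive event. Among N live single cells, let C express the cassette with clean junctions and let D express it with a junction indel. After background correction, the cytometer reports F = (C + D)/N. It cannot separate C from D.

If the objective were exact insertion, we would need C/N, and F would overstate it. D can be substantial: at AAVS1, binding sites of 13 and 17 nt give indels in roughly half of first-strand junction reads among expressing cells. That objective would call for 30 nt sites and separate sequencing of each end.

The practical, however, needs fluorescent cells of either kind. Its target quantity is (C + D)/N, which is F itself. Even if dose shifted the balance between C and D, the dose with the highest F would still be best, so sequencing could not alter the ranking.

Therefore, measure after transient signal has faded, use a common gate, subtract the negative-control fraction and average the replicates. Choose the dose with the highest reproducible F.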